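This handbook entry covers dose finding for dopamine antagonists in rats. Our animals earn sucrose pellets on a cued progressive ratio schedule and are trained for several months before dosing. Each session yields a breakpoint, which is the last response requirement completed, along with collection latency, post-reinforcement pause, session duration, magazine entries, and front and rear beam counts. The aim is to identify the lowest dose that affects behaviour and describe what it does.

1. Predict and test spontaneous activity separately from trained performance. At marginal exposure, expect that beam activity may fall while breakpoint and latencies hold. Long practice may protect cued actions from dopamine blockade, and pellet collection is one of those actions. Relying on it as the motor control can make you overlook the lowest active dose.

2. Run vehicle sessions for each drug. Baseline breakpoint can shift between experiments by as much as a drug shifts it.

3. Divide front, rear and magazine counts by session minutes, and compare each rate with the same rat's vehicle rate. A rat that quits early has less time to accumulate counts, and pooling zones hides where behaviour changed.

4. Mark a dose as active if activity falls, even with normal task scores. Pilot a longer injection delay before going higher, because a drug that enters the brain slowly may affect breakpoint later.

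5. Read any breakpoint change alongside the zones. A change only at the front, where the rat works, suggests altered engagement. A fall in every zone suggests motor suppression, so motivation alone cannot be given as the explanation.

6. Repeat with a second antagonist of the same receptor, since one compound may have effects peculiar to itself. When planning touchscreen work, avoid effect sizes from lever tasks, where suppression is often larger.

7. Confirm which measure changes first in your rats by plotting each against dose and delay. The supporting evidence is thin and comes from male mice, and the role of training has not been tested directly. Rear activity can also be spared when breakpoint falls. Repeat this check for brief training, harder responses or another drug class, and do not treat reduced movement as proof of action in the brain.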